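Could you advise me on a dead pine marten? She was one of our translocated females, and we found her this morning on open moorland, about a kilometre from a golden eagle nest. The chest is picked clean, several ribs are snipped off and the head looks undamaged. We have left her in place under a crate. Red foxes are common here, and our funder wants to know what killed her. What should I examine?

Start with her mouth, before you move her. If she bit an attacking eagle, feathers may remain there although the wounds have been eaten. Photograph any, store them dry and get them identified, since martens eat birds. Eagle feathers there make an eagle kill probable unless something implicates another predator; finding none settles nothing. Next, skin her nape and shoulders for talon punctures that bled, which are firmer evidence. Neither the undamaged head nor those ribs clears an eagle, as feeding eagles cut ribs. This draws on scant Arctic fox evidence, so check for tracks and signs of struggle.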